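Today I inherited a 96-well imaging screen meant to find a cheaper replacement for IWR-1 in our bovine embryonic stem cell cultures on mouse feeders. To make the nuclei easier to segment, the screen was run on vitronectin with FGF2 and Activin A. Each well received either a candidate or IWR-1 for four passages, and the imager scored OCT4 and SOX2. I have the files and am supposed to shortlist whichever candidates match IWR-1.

A quick ranking would promote inert compounds as replacements. Without feeders, the probable WNT source, both markers can survive four passages with no inhibitor. Other labs' experience is mixed, so I must check that here.

I will first run vehicle and 2.5 µM IWR-1, each with and without 3 µM CHIR99021 to activate WNT, for four to five passages. If only CHIR99021 alone erases the markers, the original screen could not reveal protection. I will then rescreen under that challenge and confirm the hits on feeders, where the inhibitor is needed.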